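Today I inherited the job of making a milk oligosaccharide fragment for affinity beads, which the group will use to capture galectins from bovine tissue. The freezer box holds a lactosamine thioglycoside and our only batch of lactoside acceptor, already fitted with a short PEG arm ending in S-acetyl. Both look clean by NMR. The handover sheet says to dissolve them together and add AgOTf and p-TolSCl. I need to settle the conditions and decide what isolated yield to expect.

My first instinct is to ignore the PEG arm because it lies so far from the hydroxyl. But it ends in a thioester, and distance gives no protection from a dissolved thiophile. Following the sheet could cost me the whole batch for hardly any product. NIS/TfOH would carry the same risk.

I need the p-TolSCl used up before the lactoside arrives. I will dry the donor alone over 4 Å sieves in dichloromethane at 0.1 M, cool to −78 °C, and stir with 3 equivalents of AgOTf for five minutes. Then I will measure in precisely 1.0 equivalent of p-TolSCl. Once my plate shows no donor, I can slowly add 0.9 equivalent of acceptor, warm to −20 °C over an hour, and quench with diisopropylethylamine when it has reacted.

Roughly 70% is achievable this way, though there is little precedent, so I will assume 50% until my pilot's mass and NMR confirm intact product. If the activated donor decomposes while waiting, I will switch to an imidate.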